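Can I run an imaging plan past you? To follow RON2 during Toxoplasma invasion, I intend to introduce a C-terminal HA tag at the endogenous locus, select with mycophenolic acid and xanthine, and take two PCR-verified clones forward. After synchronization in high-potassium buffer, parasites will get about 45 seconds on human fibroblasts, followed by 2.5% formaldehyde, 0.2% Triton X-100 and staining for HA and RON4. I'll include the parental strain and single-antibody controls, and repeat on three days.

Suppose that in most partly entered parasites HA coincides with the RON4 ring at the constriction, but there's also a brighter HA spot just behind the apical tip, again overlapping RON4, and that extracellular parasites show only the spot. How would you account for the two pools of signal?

The first thing I'd consider is whether the tag strands RON2 somewhere along its secretory route. To explain the bright spot, it would have to retain much of the protein, and I'd then expect signal around the nucleus or Golgi, or separation from RON4. Instead, HA follows untagged RON4 in both places and reaches the junction, so substantial mistargeting is unlikely.

Handling could also shape the picture. Triton opens the parasite as well as the host, exposing internal stores, and may extract some membrane protein. That could alter relative brightness, but would hardly create a ring at the constriction. Drug selection and the potassium shift offer no good route to that pattern either, and your controls cover nonspecific staining and bleed-through.

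I'd read the spot as RON2 still stored with RON4 in the rhoptry necks, and the ring as secreted RON2 in the moving junction at the host membrane. A tachyzoite has several rhoptries and discharges only part of its supply on entry, so the compact reserve can easily outshine the thin ring. Extracellular parasites have formed no junction and show only the store. The ring should pass backwards as entry proceeds, while the spot stays apical.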